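A response cutoff in calcium imaging is meant to separate activated neurons from noise. It is often derived from adding buffer alone. Sensitised cells, however, can respond to the fluid movement, which lifts the cutoff and leaves real drug responders uncounted.

Another imaging method tethers a lipid-destroying enzyme to a membrane and watches for a protein's release. The tether alone can reduce the protein's presence there, by an unknown route, possibly understating its need for the lipid. In each method, the delivery procedure imitates the treatment.

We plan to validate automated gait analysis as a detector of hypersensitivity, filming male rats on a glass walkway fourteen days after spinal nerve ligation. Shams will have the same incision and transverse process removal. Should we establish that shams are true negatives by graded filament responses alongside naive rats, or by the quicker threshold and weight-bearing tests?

These negatives also receive the delivery procedure, whose effects would be absorbed into the baseline. Surgical access is the counterpart of buffer or tether. If it leaves hypersensitivity, the detector could be calibrated to call mild cases normal.

Day-14 shams can pass both quick tests while hyperalgesic on the operated side. Because laboratories report mixed results, check by the first route. Score reactions from 0 to 4 at forces up to about 100 g, before surgery and at the endpoint. Compare sham and naive changes in curve area above the preoperative threshold, accepting shams as negatives only if the confidence interval rules out a meaningful excess.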